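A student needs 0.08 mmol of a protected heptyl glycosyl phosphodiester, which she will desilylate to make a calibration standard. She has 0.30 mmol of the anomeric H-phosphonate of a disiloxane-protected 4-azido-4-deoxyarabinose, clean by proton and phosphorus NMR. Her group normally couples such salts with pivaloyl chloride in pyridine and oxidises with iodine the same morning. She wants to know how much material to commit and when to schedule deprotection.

**1. Can she base her schedule on the group's routine?**

No. Activation makes the anomeric phosphorus group easy to displace, so pyridine may convert much of this reactive sugar into an N-glycosyl pyridinium salt. She should use hindered 2,6-lutidine for both coupling and oxidation, since either stage could cause the loss.

**2. When can deprotection begin?**

She should plan for the third day. The dried salt, heptanol (4–5 equivalents) and pivaloyl chloride (4.5 equivalents) need about 22 hours in dry lutidine at room temperature. Once ³¹P NMR shows complete coupling, she should oxidise for one hour at 0 °C with iodine (1.5 equivalents) in 50:1 lutidine/water. A buffered thiosulfate quench, extraction and chromatography follow.

**3. How much starting material is needed?**

At roughly 40% yield, she needs 0.08/0.40 = 0.20 mmol, so committing 0.25 mmol leaves a margin. That yield rests on narrow evidence, and she should weigh her product before proceeding. She should also confirm a phosphorus signal near −2 ppm in CDCl₃ and an anomeric proton coupled to phosphorus by 6–7.5 Hz.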